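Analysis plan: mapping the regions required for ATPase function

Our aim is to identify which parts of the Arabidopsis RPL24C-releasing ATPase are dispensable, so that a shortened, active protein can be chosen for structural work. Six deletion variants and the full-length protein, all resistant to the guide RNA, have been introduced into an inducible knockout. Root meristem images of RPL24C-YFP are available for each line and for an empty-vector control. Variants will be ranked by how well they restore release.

The ranking will rest on new YFP-NOG1-1 images. Treating low cytosolic RPL24C-YFP as rescue could put inactive variants at the top, because in Arabidopsis that signal is normally high and drops when release stops. It combines free and bound protein and so does not track retention. NOG1-1 is scarce in the cytosol until it becomes trapped there, apparently because RPL24C must leave first, as in yeast.

We will establish that each uninduced line has a nucleolar signal and check shuttling with 10 µg/mL leptomycin B. About three days after induction, all lines will be imaged under one acquisition setting. The endpoint is mean cytosolic intensity minus background. A variant provisionally rescues if it stays within the range of full-length controls while empty-vector roots rise above it. No validated numerical threshold exists, so we will not interpret small differences in rank.

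Before selecting a construct, we will analyze gradient-purified cytosolic 60S fractions from day-six callus by mass spectrometry, normalized to total signal. RPL24C, NOG1-1 and BUD20 should be enriched with empty vector and near full-length levels with the chosen variant.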